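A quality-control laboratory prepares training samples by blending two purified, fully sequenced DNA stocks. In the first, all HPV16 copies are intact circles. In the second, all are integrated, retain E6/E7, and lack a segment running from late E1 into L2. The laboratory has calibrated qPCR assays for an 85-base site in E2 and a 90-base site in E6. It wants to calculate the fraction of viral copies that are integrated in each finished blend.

Begin with what each molecule contributes. Suppose a reaction receives A circular copies and B integrated copies. The quantity wanted is f = B/(A + B).

Both forms carry E6, so the E6 count is A + B.

Every intact circle also supplies an E2 template. An integrated copy supplies one too, unless a break or deletion interrupts the amplified site. Let q be the fraction of integrated copies in which that site is interrupted. The E2 count is then A + (1 − q)B.

Dividing the counts gives:

E2/E6 = [A + (1 − q)B]/(A + B) = 1 − qf.

The ratio therefore determines f only if q is known. In an uncharacterized clinical specimen, the circle may have opened elsewhere, making q zero and the ratio one however much virus has integrated. That is when E1 through L1 needs to be tiled with 1–2 kb amplicons, so that some product is likely to span the break.

In these blends, every integrated copy comes from a stock missing late E1 through part of L2. E2 lies wholly inside that deletion, so q = 1, and the familiar formula holds:

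f = 1 − E2/E6.

The two existing assays are all that is required.

1. Run E2 and E6 in replicate on each blend, alongside both unblended stocks and a no-template control.
2. Convert each signal to copies using that assay's standard curve, so that unequal efficiencies do not distort the ratio.
3. Check that the circular stock gives a ratio near one and the integrated stock a ratio near zero.
4. Subtract each blend's ratio from one. For example, 3,000 E2 copies and 10,000 E6 copies would give f = 0.70.
5. Report f with the replicate spread. Fractions smaller than the scatter of the circular control cannot be distinguished from zero.

The result is a fraction of viral copies, as requested, and should not be read as a fraction of cells.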